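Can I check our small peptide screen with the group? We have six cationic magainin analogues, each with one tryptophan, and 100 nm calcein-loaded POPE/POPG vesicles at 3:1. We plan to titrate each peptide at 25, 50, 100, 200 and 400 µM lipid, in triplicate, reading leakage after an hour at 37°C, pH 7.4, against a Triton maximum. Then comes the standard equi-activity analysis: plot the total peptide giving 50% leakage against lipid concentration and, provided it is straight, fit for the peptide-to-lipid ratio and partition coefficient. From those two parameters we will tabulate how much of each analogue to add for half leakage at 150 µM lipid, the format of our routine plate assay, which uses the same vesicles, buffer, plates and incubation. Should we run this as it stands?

Let's start with the peptide leaving the stock tube. Its tryptophan lets us measure the concentration by absorbance, but cationic peptides can stick to tips and wells, so some may never meet a vesicle. That would distort the apparent partition coefficient. However, we want the amount to add, and the routine assay uses the same plates and buffer, so those losses are already included in our calibration.

Once in solution, the peptide can stay free, associate with itself or bind the membrane. The analysis says that total peptide at half leakage equals an aqueous concentration plus the bound peptide-to-lipid ratio times the lipid concentration. With 25% POPG, binding weakens as peptide neutralises the surface, so we may not have a true partition constant. But at equal leakage we expect about the same membrane loading, and hence the same surface charge, at every lipid concentration. The line can still be straight, and we have already made straightness a condition of using it.

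Bound peptide might then stay on the outer leaflet, cross it, or bring vesicles together. PE-rich anionic vesicles can aggregate or fuse with cationic peptides, so some calcein might escape through those events. This would matter if we were claiming a pore mechanism or predicting activity against bacteria. Here, dye released by any route counts equally in the screen and in the routine assay. If the route changed enough with lipid concentration to spoil our prediction, we would expect the plot to bend.

The released dye then becomes a fluorescence reading. Scattering, inner filtering or Triton could shift the apparent halfway point, and leakage might be unfinished at an hour, but the routine assay shares those features too. Finally, we turn the slope and intercept into two parameters and then back into a dose. That simply recovers the fitted line at 150 µM, between our measurements at 100 and 200 µM. Even a poorly determined intercept, which would make the partition coefficient unreliable, can leave that interpolation well determined.

We can be confident in the dosing table for any analogue that gives a straight plot, so yes, we should run it as it stands.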